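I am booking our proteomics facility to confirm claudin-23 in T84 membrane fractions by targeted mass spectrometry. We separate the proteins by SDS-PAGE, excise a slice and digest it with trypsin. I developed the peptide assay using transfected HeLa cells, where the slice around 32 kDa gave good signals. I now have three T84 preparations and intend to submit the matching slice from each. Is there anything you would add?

Submit slices covering the whole lane. The instrument sees only what you excise, and the position you found in HeLa cells need not carry over to T84 cells. Some claudin complexes hold together during electrophoresis, and native claudin-23 can migrate around 130 kDa. Your chosen slice could therefore test negative in cells that contain plenty of the protein.

Start with a pilot using non-silencing control cells and two independent claudin-23 knockdowns, all equally confluent and differentiated. Load equal protein on a gel resolving about 15 to 250 kDa. Divide each lane into matching consecutive slices, with one centered on 32 kDa and another on 130 kDa. Measure peptides unique to claudin-23 in every slice, then plot signal against gel position. Wherever both knockdowns reduce the signal, collect that region from your three preparations.

Record the apparent mass and how you lysed, reduced and heated the samples. Evidence for the high position is limited, and membrane fractionation might alter it, so prepare the pilot identically. Finding other claudins in that slice would not prove that they share a complex.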